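Botanists use phloroglucinol to reveal lignin, the stiffening polymer that helps anthers split and shed pollen. Yet the dye reacts chiefly with just one of lignin's components. An anther can barely stain while retaining lignin's fluorescence and opening on time, probably because the polymer's makeup has shifted.

Genome analysts measure duplicated DNA by stacking short sequence reads against a reference. Stretches that have accumulated too many changes attract no extra reads, so an intact duplicate can look like a shorter copy stripped of its introns. In both trades, a test for one version of something gets mistaken for a census of all versions.

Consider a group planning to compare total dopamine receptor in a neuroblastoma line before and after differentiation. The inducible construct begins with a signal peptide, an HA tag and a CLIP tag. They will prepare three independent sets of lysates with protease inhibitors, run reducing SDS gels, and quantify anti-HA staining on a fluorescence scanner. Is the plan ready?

This census, too, rests on a single point of recognition, although its subject is remodelled after being made. Wherever remodelling defeats recognition, a change of state is recorded as a fall in quantity. Anti-HA occupies the place of the dye and the alignment, and mature receptor is what might slip past.

There is a specific reason to wonder. On an M3 muscarinic receptor tagged this way, anti-HA can miss the prevailing mature, N-glycosylated form even after denaturation. The cause is unknown, and the dopamine receptor may be unaffected. If it is affected, more efficient processing in differentiated cells could masquerade as lower expression.

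The group should first blot identical lysates from both cell states with anti-HA and anti-SNAP/CLIP. They should include parental cells, and cells exposed to about 6 µM tunicamycin throughout induction, which should exchange the slow mature band for a faster one on the anti-SNAP/CLIP blot. Anti-HA is acceptable only if the patterns agree. Otherwise, the total must come from anti-SNAP/CLIP, with mature and immature signals summed and divided by the loading signal.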